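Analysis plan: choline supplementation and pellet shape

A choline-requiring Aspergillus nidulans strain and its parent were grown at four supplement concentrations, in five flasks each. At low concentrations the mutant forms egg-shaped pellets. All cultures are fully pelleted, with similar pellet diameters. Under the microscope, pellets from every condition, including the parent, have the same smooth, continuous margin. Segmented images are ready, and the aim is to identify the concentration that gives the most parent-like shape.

Morphology number will be the primary endpoint. It would understate rescue if patches of recovering hyphae made outlines ragged, lowering solidity enough to mask reduced elongation. Margins here are equally smooth in all conditions, so that cause is absent.

For each pellet, compute 2√A × S / (√π × D × AR), using area A, solidity S, maximum diameter D and aspect ratio AR. Take flask means and order concentrations by their absolute gap from the equally supplemented parent. Report intervals based on flasks, and list indistinguishable concentrations as tied.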